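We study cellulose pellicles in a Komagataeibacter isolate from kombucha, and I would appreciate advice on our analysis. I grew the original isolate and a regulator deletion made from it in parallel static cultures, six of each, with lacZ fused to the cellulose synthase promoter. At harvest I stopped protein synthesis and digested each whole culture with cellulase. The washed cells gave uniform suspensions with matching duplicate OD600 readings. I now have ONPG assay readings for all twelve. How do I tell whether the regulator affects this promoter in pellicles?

Compare the two strains directly, using the data you have.

Extra strains become necessary when someone prevents clumping by deleting a matrix synthesis gene. Those cells grow with a blocked pathway, which can change the regulator's effect on the promoter, so the result has to be checked in matrix producers. Your cells had a complete cellulose pathway and grew as pellicles. You dispersed them only at harvest, after stopping further reporter synthesis. There is no shared deletion to interact with your regulator mutation.

1. Subtract the appropriate blanks and confirm that the readings fall within the linear range of your assay.

2. Convert each reaction to Miller units: 1000 × (A420 − 1.75 × A550) / (reaction minutes × milliliters assayed × OD600). Use the density of the washed suspension that actually went into the reaction.

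3. Average any technical repeats so that each culture contributes one value. That leaves six independent values per strain, all of which should appear on your plot.

4. Take natural logs and compare the strains with Welch's t test. Exponentiate the difference between mean logs, and its confidence limits, to obtain the fold change and its interval.

5. Report the absolute difference in Miller units as well, because a striking ratio between two very low activities may mean little.

6. Read the outcome in the ordinary way. Higher activity in the mutant indicates that the regulator lowers promoter activity in these pellicles, and lower activity indicates that it raises it. A narrow interval around a ratio of one indicates little effect at this harvest time.

State the medium and culture age with your conclusion, and remember that a reporter alone does not show whether the regulator binds the promoter. You do not need a cellulose-negative pair to answer your question.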